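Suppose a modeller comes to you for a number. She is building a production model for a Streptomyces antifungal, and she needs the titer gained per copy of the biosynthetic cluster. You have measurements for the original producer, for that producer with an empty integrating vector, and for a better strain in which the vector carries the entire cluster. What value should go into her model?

Data like these come from dropping a cluster into an attachment site, usually far from the original. You have therefore changed its address along with its count. The new address alone might supply all of the improvement, or nothing. Labs have mixed experience here, so check your own organism.

Remove the native cluster, install exactly one copy at that same site, and grow several independent clones beside your other strains. Their titer minus the empty-vector titer is the effect of moving. The two-copy titer minus theirs is what keeping the native copy adds. Give her those two terms separately.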